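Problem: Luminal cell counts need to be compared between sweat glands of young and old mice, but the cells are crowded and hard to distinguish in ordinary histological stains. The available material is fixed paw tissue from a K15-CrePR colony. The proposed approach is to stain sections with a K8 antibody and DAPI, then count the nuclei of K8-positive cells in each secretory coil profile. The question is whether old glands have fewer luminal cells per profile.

Assessment: The antibody count is appropriate. This strain causes confusion when a Cre reporter is used to identify luminal cells or their descendants, because RU486 given to adults also labels the myoepithelial layer of the sweat coil. Reported specificity varies from lab to lab, and such tracing calls for a local check with layer markers and vehicle controls. Here, each cell is identified by the K8 it contains at fixation. Whether it ever recombined a reporter has no bearing on the count.

Procedure:

1. Choose the same footpad from every mouse, and cut all sections at the same thickness. Space the sampled sections far enough apart that no nucleus appears twice.

2. Carry out the antigen retrieval recommended for your antibody, and block the sections. Process young and old tissue together so that staining batches aren't confounded with age.

3. Apply the K8 antibody, wash, and add a fluorescent secondary antibody in a channel free of other signals. Counterstain with DAPI. Include a section without primary antibody to show the background.

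4. Image with fixed settings, using thin optical sections to separate crowded nuclei. Select secretory coil profiles by their shape and position, leaving out ducts and grazing cuts.

5. Hide the ages from the scorer. Count a nucleus when it is surrounded by K8-positive cytoplasm, and apply one rule throughout for nuclei at the edge of the section.

6. Divide the number of luminal nuclei by the number of profiles scored for each mouse. Record profile and nuclear diameters too, since changes in size can affect counts in sections.

7. Compare the age groups using one average per mouse, and report the result as luminal cells per profile.

No induction pilot or change of strain is needed for this measurement. Section the existing tissue and proceed with the K8 stain.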